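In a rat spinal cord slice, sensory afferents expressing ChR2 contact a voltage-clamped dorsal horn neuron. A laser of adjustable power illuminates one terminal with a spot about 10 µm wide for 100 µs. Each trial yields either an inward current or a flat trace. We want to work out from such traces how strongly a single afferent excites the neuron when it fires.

Begin with what generates a trace. At pulse energy E = power × duration, the mean response is approximately

M(E) = [1 − F(E)] × n(E) × q,

where F is the failure fraction, n is the mean number of vesicles per success, and q is the miniature amplitude. Discarding failures leaves S(E) = n(E) × q.

An electrode launches a full spike into a resting terminal, so n does not depend on stimulus strength, and working at 50% failures is reasonable. Light acts on the terminal itself. If weak light depolarizes it slowly and reduces calcium entry, release comes late and irregularly, and n approaches one. Where a normal success contains two or three vesicles, S then falls to around 40% of the unitary amplitude. The procedure follows from this dependence.

1. Because S can vary with E, sample upward from subthreshold energy at an isolated site, with 80–100 trials at each level.
2. Because weak events lag, search a window of 10 ms or more. Since M mixes reliability with size, plot F, S, latency and its SD individually.
3. Because sensitivity differs among terminals, fit each with a sigmoid, such as M = Mmax/[1 + exp(−(E − E50)/k)], where E50 is the half-recruitment energy and k sets the width. Compare sites using E/E50.
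4. Read the unitary amplitude as S at the lowest energy where S and F have plateaued and timing is sharp. An early rise can reflect n alone, whereas a step after the plateau suggests another afferent.
5. Since dim light can distort release, isolation must come from the small spot. Excess light saturates its center while activation spreads, so check at working energy, in 2 µm moves, that responses end within about one diameter.
6. Confirm abolition by TTX. This shows only sodium channel dependence, so also compare S with q and with electrical responses.

The mechanism has not been measured presynaptically, and support for the effect is narrow and mixed. Your own S(E) curve tests whether it applies in spinal cord.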